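Suppressing a process seldom abolishes it, and what survives can dominate a result. People told to stop aiming during a reaching test probably still aim a little. Because that test is meant to capture only unconscious adjustment to distorted feedback, it can show an improvement that never occurred.

Similarly, a DNA-rearranging enzyme meant to await a drug acts in the thymus of certain untreated mice. If the rearrangement releases a brake on growth, the affected cells multiply until the organ obstructs breathing. Neither supposed zero can be trusted.

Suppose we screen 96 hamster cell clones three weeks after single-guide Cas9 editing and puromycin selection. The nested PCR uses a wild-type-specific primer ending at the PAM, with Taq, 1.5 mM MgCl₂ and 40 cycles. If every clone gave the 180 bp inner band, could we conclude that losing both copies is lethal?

Mismatched priming, like lingering aim, would be credited to the wrong source, and its products multiply as the thymic cells do. Living knockouts could be hidden, making a dispensable gene look essential.

Lethality wouldn't follow, because small indels can amplify at this magnesium concentration. Findings differ between labs, so check your hamster locus.

1. Obtain wild-type and known mutant templates, including one-base indels.
2. Run an annealing gradient that includes Tm +4 °C.
3. Also titrate MgCl₂ from 0.75 to 1.5 mM, most finely at 0.8–1.0, keeping dNTPs constant.
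4. Choose conditions giving three wild-type positives and no mutant bands.
5. Rescreen, and sequence clones yielding only the outer product.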